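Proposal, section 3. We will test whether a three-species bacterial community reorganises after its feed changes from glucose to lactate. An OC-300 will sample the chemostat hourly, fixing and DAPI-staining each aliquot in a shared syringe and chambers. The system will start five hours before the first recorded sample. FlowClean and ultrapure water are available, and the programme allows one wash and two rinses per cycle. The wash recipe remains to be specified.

Review. Most readers will ask about unstable counts after start-up, but your five-hour lead covers the usual three to four hours.

I would look harder at the fact that one set of surfaces meets cleaning solution and specimen in turn. A cleaner cannot distinguish the remains of one sample from the cells of the next, so any that escapes rinsing may change the thing being measured.

FlowClean contains protease and detergent, and your incubations would give them time to act. Used neat or at 10%, it can shift DAPI fingerprints even after two rinses, probably by way of retained droplets. The evidence for distortion is confined to one Gram-positive species, but if any of your three responds that way, its cells could move into another gate and be reported as a reorganised community.

Please specify 1% FlowClean, made from 5 mL of cleaner and 495 mL of ultrapure water. You give up nothing by diluting, as the neat product clears cells hardly better than water. After every measurement, send the wash through all ports, chambers, tubing and the syringe, including the cytometer connection, and follow with two ultrapure water rinses.

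The proposal should allow for roughly 1–4% carryover, since 0.1% is out of reach with this wash. Measure it for each species with about ten alternating cultures and water blanks. Before the feed experiment, also confirm that DAPI versus forward-scatter patterns agree, within replicate variation, with those from manual preparation and water-only washing.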